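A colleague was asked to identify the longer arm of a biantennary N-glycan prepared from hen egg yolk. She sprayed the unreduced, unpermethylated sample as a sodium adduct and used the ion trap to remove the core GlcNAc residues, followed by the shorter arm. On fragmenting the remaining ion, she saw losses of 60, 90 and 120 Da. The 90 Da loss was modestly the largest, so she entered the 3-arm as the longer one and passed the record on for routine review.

Signing this off could put the extension on the wrong arm. When the 3-arm is the last thing cleaved from a 3,6-branched mannose, the surviving 1→6 linkage itself gives a leading 90 Da loss. Subtracting the ordinary 1→6 pattern would not rescue the analysis, as it would attribute roughly a third of the cross-ring signal to a nonexistent 1→3 component. The work should be completed as follows.

First, confirm that the isolated fragment is the C ion with the branching mannose at its reducing end and only the longer arm attached. A residue that is still branched shows little of these three losses. If an isobaric fragment with another linkage is isolated alongside it, disregard the loss that fragment supplies.

Second, record which cleavage came last, and measure the losses using helium at about 30–40% normalized collision energy.

Third, compare the 60:90:120 intensities with the appropriate reference. For her route, a 1→6 linkage gives about 4 : 6±1 : 1±0.5. With the core removed last, it gives about 5 : 3.5±1 : 1±0.5. A 1→3 assignment requires a 90 Da loss at least five times each of the others, which a modest lead does not satisfy.

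Fourth, go back to the intact glycan and remove the shorter arm before the core. If the 6-arm is longer, the 90-to-60 ratio should drop from around 1.5 to around 0.7.

Fifth, consider a mixture if the 90 Da loss lies above the range for its route but short of fivefold dominance. Should porous graphitic carbon chromatography show two peaks, collect each, leave them for six hours at room temperature, and reinject. Anomers of one isomer will each regenerate the same pair.

Finally, run a known standard both ways, because these empirical ratios have not been established across instruments. The report should name the main isomer without claiming that a minor one is absent.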